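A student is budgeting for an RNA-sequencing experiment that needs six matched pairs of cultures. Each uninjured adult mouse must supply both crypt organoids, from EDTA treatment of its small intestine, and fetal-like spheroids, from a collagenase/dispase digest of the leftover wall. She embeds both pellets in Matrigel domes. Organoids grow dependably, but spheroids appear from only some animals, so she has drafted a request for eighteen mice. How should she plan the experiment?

She should attach the digest cells to set Matrigel before covering them, and recalculate animal numbers after a small pilot.

**1. Why is eighteen probably too many?**

Mice needed equals pairs required divided by the fraction yielding both cultures. Direct embedding puts that fraction near a third, which implies eighteen, but the losses are largely avoidable. With attachment, most or all animals should yield, bringing the requirement close to six plus a spare or two.

**2. What exactly changes at the bench?**

She solidifies 150–200 µL Matrigel in each well of a 24-well plate, then adds washed digest in 250 µL liquid EGF/Noggin/R-spondin medium. After one hour at 37°C, she removes the fluid, overlays 100–150 µL gel and lets it set. Cultures receive that medium with 10 µM Y-27632 for 48 hours, then basal medium. Crypts stay in domes.

**3. What should the pilot establish?**

Because the benefit has not been widely replicated, she should divide a few digests between both formats, recording productive animals and spheroids per well. If mice still fail, she should check attachment before ordering more.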